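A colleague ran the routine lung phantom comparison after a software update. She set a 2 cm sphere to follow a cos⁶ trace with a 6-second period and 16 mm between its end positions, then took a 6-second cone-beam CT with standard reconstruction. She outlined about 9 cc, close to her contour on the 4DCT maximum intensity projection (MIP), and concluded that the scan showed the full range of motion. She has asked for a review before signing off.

The 16 mm is measured from end to end, so the amplitude is 8 mm and the travel is shorter than the sphere's diameter. That supports her reading. Fast scans of a 2 cm target become misleading when exhale-weighted motion reaches about 15 mm amplitude, or 30 mm of travel. Most of the path is then seen from so few angles that the contour falls to roughly 1.2 times the static volume. At amplitudes up to 10 mm, agreement with the MIP is expected, and the ordinary review applies.

First, check the geometry. With d = 2 cm, the static volume is πd³/6 = 4.2 cc. With A = 0.8 cm, motion adds πd²A/2 = 5.0 cc, for a total of 9.2 cc. Her contours fit that figure.

Second, take the MIP volume as the expected fast-scan value, without any reduction.

Third, note the waveform and reconstruction. A cos⁶ trace at this amplitude is imaged adequately with the standard reconstruction she used. Metal artifact reduction would deserve a separate check, because it can cause losses at smaller amplitudes.

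Fourth, make sure that the record shows the same contouring procedure for both images, namely a −600 HU threshold followed by manual artifact removal in a fixed lung window.

Fifth, compare the timing. Repeats are called for when a breath outlasts the acquisition. Her scan covered a complete cycle, so one is sufficient.

Finally, register on the stationary phantom body and overlay the contours, since equal volumes do not prove equal positions. A Dice overlap near 0.8 is typical of a complete envelope. A confirmatory 60-second scan should also land within about 1 cc of the MIP.

With the overlay in order, she can sign off as proposed. Her conclusion covers this sphere and this periodic motion, and the report should state both the amplitude and the total travel.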